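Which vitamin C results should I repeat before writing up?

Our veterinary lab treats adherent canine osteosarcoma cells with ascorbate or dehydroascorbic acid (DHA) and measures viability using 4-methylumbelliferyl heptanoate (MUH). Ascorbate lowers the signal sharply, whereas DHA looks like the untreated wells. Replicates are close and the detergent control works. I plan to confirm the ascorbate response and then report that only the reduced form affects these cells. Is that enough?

Put your effort into DHA. MUH measures total esterase activity, which follows cell number only while activity per cell stays constant. In glioblastoma cells it can show almost nothing when DHA has left up to about half the protein missing, with fewer cells too. Ascorbate's toxicity shows up whichever way you measure it, so confirming that cannot validate DHA. Neither can close replicates or a detergent control.

The evidence is thin and may not extend to dog cells, so test yours as follows.

1. Seed separate plates for 24 and 48 hours, with both compounds, untreated controls, cell-free blanks and spare wells for counting. Keep controls within the linear ranges of both MUH and the protein stain sulforhodamine B (SRB).
2. Wash with PBS and add 100 µg/mL MUH in medium lacking serum and phenol red. After up to an hour at 37 °C, read at 355 nm excitation and 460 nm emission.
3. Immediately wash those same wells twice with cold PBS. Fix in 10% trichloroacetic acid for 30 minutes at 4 °C, rinse four times with water and dry.
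4. Stain for 10–30 minutes with 0.4% SRB in 1% acetic acid, rinse with 1% acetic acid and dry.
5. Dissolve the dye in 10 mM Tris base and record absorbance at 520 nm minus that at 620 nm.
6. Convert each assay using 100 × (treated − blank) / (untreated − blank).
7. Count the spare wells, ideally from repeated images beginning before dosing.

Report both assays at every dose. If SRB and counts decline under a flat MUH curve, DHA is active, even if weaker than ascorbate. Add a dead-cell stain before saying it kills, because slower growth also leaves fewer cells. For now, you can write only that MUH detected no change and may miss DHA's effect.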